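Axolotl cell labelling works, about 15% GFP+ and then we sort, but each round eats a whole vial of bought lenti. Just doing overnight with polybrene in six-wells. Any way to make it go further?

Try spinoculation in smaller wells, since most virus in a six-well never reaches the cells.

- Seed a 24-well plate to 50 to 70% confluence and use about 250 µL per well, keeping the virus concentrated.
- Spin in sealed carriers at 800 g for 60 minutes at their normal culture temperature with your usual polybrene, then leave overnight.
- Aliquot each vial at first thaw and store at −80 °C, since repeated thawing costs titre.

Compare a twentieth, a tenth and a fifth of a vial, with and without spinning, and read GFP after a week. If the cells dislike spinning, try RetroNectin-coated wells.

Mammalian vectors can work poorly in cool cultures, so 30 °C for the overnight infection only might help. Axolotl cells may not tolerate that, so first check that warmed virus-free cells keep dividing.

If your cells keep dividing, the biggest saving is to expand and freeze one sorted pool, then thaw that for each round.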